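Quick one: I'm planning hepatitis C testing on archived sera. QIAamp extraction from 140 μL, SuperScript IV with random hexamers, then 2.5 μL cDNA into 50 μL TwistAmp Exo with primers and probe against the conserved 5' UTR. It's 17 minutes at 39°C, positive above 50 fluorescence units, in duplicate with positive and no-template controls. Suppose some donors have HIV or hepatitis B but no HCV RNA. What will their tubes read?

Let's follow what goes into the tube. The extraction recovers HIV RNA and HBV DNA, and random hexamers copy RNA indiscriminately, so we should assume that sequences from those viruses reach the reaction.

Could they light it up? RPA tolerates some mismatches at 39°C, so stray priming is possible. But for a signal we need two primers to amplify a product, and then a probe of roughly 50 bases must pair within it so that exonuclease III can cut the abasic site and separate fluorophore from quencher. Neither HIV nor HBV has a meaningful counterpart to the HCV 5' UTR. Even at high viral load, we would need three extensive matches in the right arrangement, which is very unlikely.

We could also carry over amplicon or positive control, but that would strike tubes regardless of the donor's infection. Keeping finished tubes closed makes it unlikely, and the no-template controls would reveal widespread contamination.

So we expect these donors' tubes to read negative, with both duplicates staying near the no-template baseline and below 50 units at 17 minutes, provided that cutoff sits above our reader's background. The positive control should rise normally.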